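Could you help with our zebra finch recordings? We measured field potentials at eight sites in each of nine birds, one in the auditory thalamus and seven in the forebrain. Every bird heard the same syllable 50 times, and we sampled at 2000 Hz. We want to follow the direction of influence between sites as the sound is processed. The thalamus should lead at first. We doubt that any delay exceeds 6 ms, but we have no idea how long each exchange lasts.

Use a General Linear Kalman Filter, fitting every playback by itself and averaging the connectivity afterward. That choice matters most. One model fitted to all playbacks adapts faster, but it is more variable, and your sampling rate demands many lags, each adding room for spurious connections. With ordinary settings it could miss the thalamic lead altogether.

1. Keep the full rate and cut epochs around syllable onset, including some baseline. Fifty should be ample, since gains tend to flatten beyond roughly twenty.

2. Multiply the longest delay by the sampling rate to get the order: 0.006 × 2000 = 12. If information criteria disagree, lean slightly higher.

3. Start both adaptation constants, for noise covariance updating and coefficient drift, at 0.02–0.05.

4. Run the filter through each epoch to obtain the lag matrices A_r(t), and form A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000).

5. Calculate squared partial directed coherence from site j to site k as |A_kj|²/Σ_m|A_km|². Average it over playbacks and your chosen band.

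6. Test the network directly, because a model can predict voltages well and still get the connections wrong. Sum each site's outflow, subtract the strongest rival's from the thalamic value at its peak, and bootstrap this difference across birds. The 95% interval should lie above zero.

7. Compare peak times with known auditory latencies, allowing for the lag of separate fits. Where your layout permits, check that expected targets receive more influence than equally distant control sites.

8. Repeat with nearby orders and constants. These starting values have had little testing and may need adjusting for birds.

Consider a joint fit only if timing becomes crucial and you have learned the timescales. You would then downsample to 500 Hz with antialiasing and use three lags with constants of 0.02–0.05, accepting that very brief exchanges may disappear.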